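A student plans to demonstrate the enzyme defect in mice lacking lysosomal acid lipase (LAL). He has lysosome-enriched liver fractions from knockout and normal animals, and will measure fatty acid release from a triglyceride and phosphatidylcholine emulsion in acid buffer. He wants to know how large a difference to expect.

**Why does it matter that phosphatidylcholine is the only emulsifier?** It has no net charge. LAL needs negatively charged phospholipids for full activity, whereas other liver acid lipases do not.

**What difference might he see?** He might see none, even with more mice. Knockouts can retain around 100% of normal activity, although that figure is thinly supported.

**What should he change?** He should replace a quarter of the phosphatidylcholine, by moles, with phosphatidylinositol, then test both emulsions on the same fractions to confirm that the gap widens. His original emulsion suits work on the other lipases.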